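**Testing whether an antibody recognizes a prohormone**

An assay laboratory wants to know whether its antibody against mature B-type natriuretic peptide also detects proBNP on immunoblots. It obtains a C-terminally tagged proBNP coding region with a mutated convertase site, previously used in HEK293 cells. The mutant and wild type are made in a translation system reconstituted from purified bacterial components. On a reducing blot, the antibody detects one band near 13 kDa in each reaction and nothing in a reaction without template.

The bands obtained from a prohormone depend on the proteases it has encountered. For that reason, a site mutant that stays intact in one cell line may be cut in another. The R193A mutant of GDF15 yields mature-sized protein in Caco-2 cells, for which a second motif at residues 209–212 is an unconfirmed explanation. Moving such a construct between lines calls for a scan of the entire precursor and a check of each line's conditioned medium.

Here, the protein was made from purified translation components. The reaction has no secretory pathway and no convertases, so that concern does not arise. Even wild type should remain whole, and searching for backup sites would add nothing. The usual check of antibody recognition is sufficient.

1. Calculate the expected mass. At 0.11 kDa per residue, the 108 residues of proBNP give about 12 kDa, and a small tag adds about 1 kDa. This system adds no glycans, so the observed band fits the precursor.

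2. Load equal volumes of the mutant, wild-type and template-free reactions on a reducing gel suited to small proteins. Transfer duplicate sets to a fine-pore membrane.

3. Probe one set with the test antibody and the other with an antibody against the tag. Both should detect a band at the same position that is absent without template.

4. Run a dilution series and keep exposures below saturation. Divide the test-antibody signal by the tag signal for each construct. Similar ratios indicate that the mutation has not disturbed recognition.

5. Report that the antibody recognizes proBNP if these controls agree.

The conclusion covers denatured, unglycosylated precursor. Recognition of the glycosylated form in plasma is a separate question, but the band on this blot can be read as uncleaved proBNP.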